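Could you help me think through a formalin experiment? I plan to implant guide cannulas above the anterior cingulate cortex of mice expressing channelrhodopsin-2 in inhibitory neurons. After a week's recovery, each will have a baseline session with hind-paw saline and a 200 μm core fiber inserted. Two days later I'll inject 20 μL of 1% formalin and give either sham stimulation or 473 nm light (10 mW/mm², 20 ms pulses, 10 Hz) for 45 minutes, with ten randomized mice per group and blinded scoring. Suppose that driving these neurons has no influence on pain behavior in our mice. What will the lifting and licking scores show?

If driving these neurons does nothing to pain behavior, I need to ask whether anything else about the light could separate the groups. Heating comes to mind first. A 200 μm core has an area of about 0.031 mm², so 10 mW/mm² at the tip is roughly 0.3 mW, or 0.06 mW averaged over the 20% duty cycle. Appreciable warming takes several milliwatts sustained, so I can dismiss that, even over 45 minutes.

Could visible flicker distract the mice and reduce licking? It would have to compete with a strong noxious stimulus, and leakage at this power should be faint. Covering the connector also keeps the scorer from seeing it. Surgery and tethering could shift scores, but they apply to both groups, provided sham mice have the fiber inserted too.

So I expect the ordinary biphasic formalin response in both groups. Lifting and licking should be brisk for about the first five minutes, subside until roughly 10 to 15 minutes, then return in a longer second phase that peaks around 20 to 30 minutes and wanes toward 45. Saline baselines should be near zero, and the light and sham curves should overlap within animal-to-animal variation in both phases.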